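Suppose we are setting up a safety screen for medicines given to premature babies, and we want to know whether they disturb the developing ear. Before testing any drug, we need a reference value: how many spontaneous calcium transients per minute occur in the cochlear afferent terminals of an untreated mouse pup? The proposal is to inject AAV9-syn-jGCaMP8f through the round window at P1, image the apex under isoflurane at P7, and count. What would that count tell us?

The number of transients you detect in these terminals depends heavily on how you label them. With this injection, expect about a tenth of what transgenic GCaMP6 would give you. That is a loose figure, since it compares different mouse lines. The best guess is that weak expression lets small events sink into noise, but analysis might also discard fast signals, and surgery or strain might lower real activity.

So get your reference value from Snap25-GCaMP6s mice, or from floxed GCaMP6f crossed with NeuroD1-Cre. That choice matters most.

The virus can answer a coarser question, because it reveals the near silence of otoferlin knockouts. For an effect that large, inject both groups identically, record for at least five minutes, and confirm that controls have active terminals at nearly half of their inner hair cells. Whether it could catch a mild drug effect is an open question.

If you still want viral rates, first plot each terminal's rate against its resting brightness and its noise. Next, image a few viral and transgenic pups of the same age with the same settings. Then count with and without the 200 ms minimum event duration. If the rates come together, you have support for that analysis, provided the added events stand well clear of noise. If only dim terminals fall short, try stronger labelling. If bright ones fall short too, you need injection and strain controls.

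Now, is switching to a transgenic sure to give you the true rate? No. You can expect roughly tenfold more detections, but nobody knows what share of the real events those represent, so call your number a detected rate. For this screen, we breed the reporter mice and use them for both the reference and the drug groups.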